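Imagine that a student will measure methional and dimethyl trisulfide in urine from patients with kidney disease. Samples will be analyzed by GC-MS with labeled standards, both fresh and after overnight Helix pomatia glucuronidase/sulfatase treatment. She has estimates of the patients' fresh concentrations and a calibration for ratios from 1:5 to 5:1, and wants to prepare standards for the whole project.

**1. Does lacking an obvious conjugation site justify unchanged spikes?**

No. In healthy adults' urine, treatment typically raises both compounds roughly ten- to fifteenfold, enough to overshoot her calibration.

**2. Can she adopt that factor?**

It isn't established for patients. She should pilot one patient's urine fresh, treated and incubated without enzyme, plus an enzyme blank, adjusting spikes and rerunning until the ratios fit.

**3. What should she then prepare?**

She should make a separate mixture for treated samples, starting each spike at measured treated concentration × urine aliquot volume.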